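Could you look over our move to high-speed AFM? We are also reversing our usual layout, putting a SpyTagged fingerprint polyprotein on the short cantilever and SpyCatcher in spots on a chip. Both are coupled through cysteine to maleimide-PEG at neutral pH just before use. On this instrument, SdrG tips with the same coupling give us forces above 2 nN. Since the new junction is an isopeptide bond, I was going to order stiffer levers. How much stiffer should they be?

Hold the order, because your top forces are more likely to fall. SdrG lets a tip anchor survive many pulls, and stretching encourages the maleimide-thiol adduct to hydrolyze into its stronger, ring-opened state. That probably explains your best events. An isopeptide junction never lets go, so the first pull continues until something breaks, probably an adduct that is still closed. Reversing the layout leaves one of those at each end.

1. Run a pilot with your present levers, keeping only single tethers with the full fingerprint. There is no general figure for the decrease.

2. Calculate each loading rate as retraction speed times the slope of force against piezo displacement just before rupture. Fast pulling raises rupture forces by itself, so compare handles only where those rates overlap, using medians and upper percentiles.

3. If you need more force, return to SdrG, or try mildly alkaline buffer on both lever and chip after conjugation.

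That treatment needs validating. Check that the fingerprint survives and that forces rise relative to an untreated pair, which also tests the explanation.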